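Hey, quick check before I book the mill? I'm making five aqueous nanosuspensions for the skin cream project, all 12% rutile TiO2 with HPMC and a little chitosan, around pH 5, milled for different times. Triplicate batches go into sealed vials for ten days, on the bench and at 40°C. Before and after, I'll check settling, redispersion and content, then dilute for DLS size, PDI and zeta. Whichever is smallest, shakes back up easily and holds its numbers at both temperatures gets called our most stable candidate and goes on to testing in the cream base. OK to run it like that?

The first thing I wonder about is light, because TiO2 can photocatalytically degrade adsorbed polymers, and bench vials get illumination that incubator vials don't. But this is rutile, generally less active than anatase, and a 12% suspension is so opaque that weak indoor light reaches only a thin outer layer. Over ten days on an ordinary bench, I expect little effect on the ranking.

Next I consider the stabilizers. Chitosan is protonated and soluble at pH 5, and common HPMC grades gel well above 40°C. Rutile may carry little charge of its own near this pH, but the polymers are there to provide steric and electrostatic protection. If longer milling creates more surface than they can cover, or shortens their chains, that should appear as size growth or poor redispersion, which is what the screen is meant to find. Ripening is unlikely to matter because TiO2 is practically insoluble here, and sealing limits evaporation.

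Could the measurements mislead? Dilution can break up loose flocs and shift zeta potential, so DLS alone wouldn't describe the concentrated suspension. However, settling and redispersion are being assessed before dilution, and consistently prepared samples should support a comparison among five versions of the same composition. Dense rutile may settle even when well dispersed, which makes easy redispersion a sensible criterion. Triplicate batches will show whether the differences exceed batch scatter.

Finally, I check whether the conclusion outruns the evidence. Ten days wouldn't establish shelf life, and surfactants or salts in the cream could change the dispersion. But the claim is only that one candidate is the most stable of these five, and testing in the base comes next.

I'm fairly confident this is a sound screen for that purpose. Yes, book the mill and run it as planned.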